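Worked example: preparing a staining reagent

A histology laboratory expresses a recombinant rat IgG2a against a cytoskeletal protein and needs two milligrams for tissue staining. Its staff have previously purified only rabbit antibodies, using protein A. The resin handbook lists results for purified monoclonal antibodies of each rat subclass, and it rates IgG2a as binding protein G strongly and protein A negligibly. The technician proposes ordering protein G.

The technician is right. A published resin preference can mislead when it comes from whole serum, whose mixture of subclasses may behave differently from a single recombinant antibody. This handbook entry, however, describes purified rat IgG2a, the very subclass being expressed, so it applies directly and there is no need to examine Fc contact residues or try protein A. Load the clarified medium onto protein G, wash at neutral pH, elute at about pH 2.7, neutralise promptly and exchange into PBS. Check the product on a gel before staining.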